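Spinning down yeast extracts is supposed to reveal which proteins join stress granules. Yet after mild heat, a protein that visibly clusters in cells can miss the pellet, probably because it detaches during lysis. Its recruitment then seems to require severe heat.

A native gel is supposed to reveal whether a complex is intact. Yet a cross-linked complex can split there while remaining whole in solution, possibly through a weakened interface. Both methods confuse being easily detached with being absent.

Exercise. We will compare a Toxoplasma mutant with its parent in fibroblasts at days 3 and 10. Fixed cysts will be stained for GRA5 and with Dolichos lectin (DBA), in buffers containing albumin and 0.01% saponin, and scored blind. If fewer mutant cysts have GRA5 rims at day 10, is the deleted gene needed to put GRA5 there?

Solution. This readout also counts only what withstands processing, with detergent replacing lysis or electrophoresis. Rims will be undercounted, and a mutant that merely holds GRA5 less firmly, or matures faster, could seem unable to deliver it. The conclusion would be premature.

Even normal cysts grow more detergent-sensitive with age, so that continuous 0.01% saponin strips GRA5 and imitates relocalization. Score both strains after a single 10-minute pulse, followed by detergent-free buffers. A true positioning defect should persist. Because pulsed walls do not stain with DBA at days 1 to 3, examine the wall on parallel coverslips kept in saponin.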